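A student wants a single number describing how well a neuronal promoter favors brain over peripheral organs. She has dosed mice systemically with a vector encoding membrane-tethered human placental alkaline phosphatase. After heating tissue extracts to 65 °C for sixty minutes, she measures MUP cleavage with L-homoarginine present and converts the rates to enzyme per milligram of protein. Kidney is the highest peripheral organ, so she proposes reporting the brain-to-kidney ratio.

Treat the kidney value as probable background until vehicle kidneys and a second readout show otherwise. The reason follows from how the signal forms.

Reporter and native enzymes release the same fluorescent product, so measured activity is M = R + B, where R comes from the reporter and B is native activity surviving heat and inhibitor. The proposed ratio is therefore (R_brain + B_brain)/(R_kidney + B_kidney). It reflects specificity only if both B terms are negligible. In mouse kidney B can remain large, depressing the ratio even when R_kidney is zero.

Buffer contains no tissue and cannot estimate B. Vehicle-treated mice have R = 0, so several of them, processed alongside, give:

Estimated R = mean M(treated) − mean M(vehicle).

Its standard error is √(s_t²/n_t + s_v²/n_v), using each group's standard deviation and number of mice. Variable background thus widens the confidence interval and can conceal weak expression.

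Credit a renal excess only when staining or reporter mRNA agrees. If both groups are similarly high without staining, omit kidney from the ratio and say why. Without controls, leave it unresolved.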